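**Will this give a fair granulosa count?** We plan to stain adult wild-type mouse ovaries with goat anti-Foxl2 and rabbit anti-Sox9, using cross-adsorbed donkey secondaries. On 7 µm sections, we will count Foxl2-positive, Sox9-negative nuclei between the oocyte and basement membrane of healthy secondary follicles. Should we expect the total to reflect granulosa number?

**Best answer:** Mouse-on-mouse background is the usual worry, but neither of your primaries comes from a mouse.

You are naming cells by a staining rule, which misleads when another population with the same staining enters the counted area. That happens in sex-reversing XY fetal gonads such as Znrf3 mutants. Supporting-like cells there express Foxl2 and apparently extend beyond the rete, so counts need a Pax8 co-stain and transcriptome confirmation.

Your counting area, however, identifies the cells independently. In a healthy secondary follicle, the layers between oocyte and basement membrane are granulosa cells, while theca, stroma and rete lie outside. Expect a fair count. Outline each follicle, count the nuclei as planned, and report granulosa cells per follicle section.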